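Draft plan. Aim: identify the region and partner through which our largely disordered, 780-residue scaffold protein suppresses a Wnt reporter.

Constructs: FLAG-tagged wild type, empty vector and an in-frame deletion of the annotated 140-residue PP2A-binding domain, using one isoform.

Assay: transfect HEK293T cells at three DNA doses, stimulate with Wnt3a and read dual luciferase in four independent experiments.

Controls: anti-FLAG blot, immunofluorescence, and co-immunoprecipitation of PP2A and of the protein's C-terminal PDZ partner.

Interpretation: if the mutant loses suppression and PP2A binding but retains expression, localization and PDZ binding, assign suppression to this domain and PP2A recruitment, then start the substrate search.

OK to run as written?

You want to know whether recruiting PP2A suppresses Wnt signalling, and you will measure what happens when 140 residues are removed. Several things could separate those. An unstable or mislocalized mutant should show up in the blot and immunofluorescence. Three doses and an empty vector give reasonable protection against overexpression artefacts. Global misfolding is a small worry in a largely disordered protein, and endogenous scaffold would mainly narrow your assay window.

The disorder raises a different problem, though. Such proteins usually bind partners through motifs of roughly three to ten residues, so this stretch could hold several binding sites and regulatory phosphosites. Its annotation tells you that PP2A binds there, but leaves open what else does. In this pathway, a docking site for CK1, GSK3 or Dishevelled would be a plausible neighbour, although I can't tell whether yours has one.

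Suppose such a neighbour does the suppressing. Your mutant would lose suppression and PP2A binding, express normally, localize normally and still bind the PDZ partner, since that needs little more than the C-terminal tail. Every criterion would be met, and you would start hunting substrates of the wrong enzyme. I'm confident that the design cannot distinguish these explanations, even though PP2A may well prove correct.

But must that neighbour lie inside the deletion? Removing 140 residues also joins two flanks that were never adjacent. A motif just outside the cut could keep its whole sequence and still stop working in its new surroundings. Expression, localization and distant PDZ binding would all look normal, so the region could be misassigned along with the partner.

Your result would establish only that this mutant is inactive. That the activity lies within the domain would be a guess, and that PP2A mediates it would be a second guess. Nor can I say how likely a disabled flank is, or whether altered conformation would be the cause.

So don't run it with that interpretation. Add small deletions covering the domain and both flanks without gaps, for which 10 to 25 residues is a starting size with some experimental support, though not much. Also make tagged truncations from both ends to find the smallest fragment that suppresses. If only a flanking deletion abolishes suppression, and a fragment carrying that flank works without the domain, the activity belongs to the flank. An internal hit would support your assignment.

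Replace any essential segment with scrambled sequence of equal length, since surviving suppression would mark it as a probable spacer. Then test partners that bind the mapped segment with selective point mutations, and hold the substrate search until that is done.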